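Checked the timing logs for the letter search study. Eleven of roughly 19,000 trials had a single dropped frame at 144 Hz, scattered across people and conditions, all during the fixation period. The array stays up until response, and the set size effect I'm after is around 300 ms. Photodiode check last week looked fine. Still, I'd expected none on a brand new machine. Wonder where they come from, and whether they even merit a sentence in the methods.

Nothing is wrong, and I can keep all the trials. Eleven in 19,000 is about 0.06%, and each drop only lengthened fixation by about 7 ms. The array was untouched, reaction time runs from its onset, and the photodiode check was fine, so there's no threat to a 300 ms effect.

They most likely come from the operating system or graphics driver briefly attending to something else, or from my script occasionally running late while preparing the array during fixation. At 144 Hz, a few milliseconds is enough to miss a refresh, even on a new machine.

They don't need a mention, but one sentence shows I checked: "A single frame was dropped during fixation on 11 trials (0.06%), all of which were retained." On with the analysis.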